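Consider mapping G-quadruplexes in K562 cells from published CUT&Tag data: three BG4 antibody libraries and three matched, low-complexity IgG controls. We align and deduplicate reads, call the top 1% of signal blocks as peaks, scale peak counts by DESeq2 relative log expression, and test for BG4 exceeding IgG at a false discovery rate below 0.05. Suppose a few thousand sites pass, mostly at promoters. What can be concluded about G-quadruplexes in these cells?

I picture a promoter in a permeabilized cell. It waits through long antibody incubations in altered salt, where a quadruplex could fold or be trapped by BG4. Then Tn5 arrives and can cut its exposed DNA whether it is folded or not. The IgG comparison is supposed to account for that cutting.

But I then follow its fragments into a low-complexity IgG library, where few survive as unique molecules. The same promoter might yield thirty fragments with BG4 and zero or one with IgG, simply through overall recovery. Can scaling repair that? Relative log expression estimates its factors from sites with no zero counts, an unrepresentative subset here, and multiplication cannot restore missing fragments. Peaks selected for high BG4 signal add to the asymmetry. A modest imbalance would be tolerable, but controls sparse across many peaks could substantially change how many pass, and the false discovery rate does not cover that bias.

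I would conclude only that these promoters yield more BG4 signal under this analysis, which does not establish thousands of folded quadruplexes in living cells. I would downsample all libraries to equal unique fragment counts, then repeat peak calling and testing. I expect the list to shrink substantially. Because downsampling also loses power, settling the question needs more complex controls and a method without Tn5.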